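Dear student,

A few nanograms of antibody per millilitre can make white blood cells swallow live malaria parasites. Beads bearing the same coat protein need far more, possibly because the parasite's dense, repetitive surface holds antibody better, though handling also differs. A manufactured display can thus undersell an interaction that works well in nature. Keep that in mind as we turn to your plan.

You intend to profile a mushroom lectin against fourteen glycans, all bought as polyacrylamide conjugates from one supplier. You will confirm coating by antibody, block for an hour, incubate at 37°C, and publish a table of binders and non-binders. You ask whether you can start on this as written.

Not until the negatives are better supported, because your polymer is a manufactured display too, and sugars cut off from their native setting may bind poorly. Your table could make the lectin look choosier than it is. The beads merely shift the working dose, whereas a conjugate can hide a ligand altogether, so adjusting concentration may not be enough. We don't know how often this happens, and inaccessibility is only the suspected reason.

A glycan that fails on one carrier can succeed on another, however well an antibody stains it. Please order all fourteen on human serum albumin too, with both bare carriers. Coat at about 10 µg/ml, titrate the lectin at 4°C and 37°C, and check the pattern on phenotyped saliva. Mark any negative as unresolved if it rests on one carrier or the saliva contradicts it.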